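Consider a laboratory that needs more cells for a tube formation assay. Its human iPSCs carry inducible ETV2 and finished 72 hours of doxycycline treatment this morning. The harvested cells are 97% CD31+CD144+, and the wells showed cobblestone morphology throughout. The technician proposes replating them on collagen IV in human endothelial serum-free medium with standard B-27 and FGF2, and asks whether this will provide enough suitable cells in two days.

A hasty review would reject the B-27 because it contains insulin, and would move the cells to a bare medium in which they are unlikely to multiply.

Insulin matters while ETV2 alone is converting pluripotent cells. At that stage it lowers purity, which is why induction uses a nearly confluent monolayer in plain DMEM/F12 with doxycycline. These cells, however, have finished induction, and nearly all carry both markers. The task is now growth, and the proposed medium is appropriate.

The technician should replate on collagen IV in the endothelial medium with 2% B-27 and 20 ng/mL FGF2. After two days, the cells should be counted and stained again. Purity should remain very high, with a few cells recovered per stem cell originally seeded.

Clones may differ, so the assay should be sized from the actual viable count multiplied by the double-positive fraction. Those figures belong to the expanded culture and should be recorded separately from the 72-hour harvest. Markers alone do not establish function, so the tube assay remains worth doing.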